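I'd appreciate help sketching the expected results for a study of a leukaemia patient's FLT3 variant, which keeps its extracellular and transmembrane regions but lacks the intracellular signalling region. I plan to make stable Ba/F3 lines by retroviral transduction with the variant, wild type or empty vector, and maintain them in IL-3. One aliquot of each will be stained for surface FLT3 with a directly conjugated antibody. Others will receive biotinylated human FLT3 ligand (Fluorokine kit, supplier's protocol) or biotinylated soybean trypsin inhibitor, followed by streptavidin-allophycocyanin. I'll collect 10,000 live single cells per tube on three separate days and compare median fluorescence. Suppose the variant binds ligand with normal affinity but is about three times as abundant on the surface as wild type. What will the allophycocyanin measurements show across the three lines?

At equal affinity, both receptors have the same fractional occupancy at a given free ligand concentration, so bound ligand should follow surface abundance whether or not binding is saturated. Losing the intracellular region leaves the binding site intact.

The ratio could shrink if the variant cells exhausted the ligand. As a rough estimate, 100,000 cells carrying 10,000 to 100,000 receptors each provide 2 to 20 femtomoles of sites. Even 10 ng of ligand supplies a few hundred femtomoles, so a normal staining reaction should have ample excess. Streptavidin-allophycocyanin is likewise normally supplied well above the amount of bound ligand.

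The ratio could instead grow if wild type internalised ligand before the streptavidin arrived, while the signalling-deficient variant stayed on the surface. That can happen within minutes at 37°C, but this type of kit staining is performed cold, where endocytosis is negligible over an hour. Maintenance in IL-3 also avoids prior ligand-driven downregulation.

The empty-vector line should therefore sit at or near the trypsin inhibitor background, because Ba/F3 cells have little or no endogenous surface FLT3. Wild type should be clearly positive, and the variant should give about three times its background-subtracted median. For illustration, a background of 100 and a wild-type median of 1,100 would put the variant near 3,100. The trypsin inhibitor tubes should be low in all three lines. Dividing specific ligand signal by specific antibody signal should give similar values for variant and wild type, reflecting more receptor with normal binding.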